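When maltose-binding protein (MBP) serves as a two-state FRET distance standard, it is natural to treat washed protein in sugar-free buffer as open, since maltose binds with only micromolar affinity. However, MBP with a wild-type pocket purified from HEK293T/17 cells can read closed and ignore added maltose, even after extensive washing and ion exchange. This applies with the donor Anap at position 295 or 322, and with Cu²⁺ acceptors on either a dihistidine site or cysteine-linked TETAC. This behavior is less certain than the mutant's switching described below.

The likely but unproven explanation is an endogenous ligand, perhaps glycogen, that stays bound through purification, although the labeled protein might instead favor closure with an empty pocket. Maltose's affinity does not tell you how readily a different ligand washes out.

Mistaking closed protein for open puts the reference distance off by the whole conformational change. In the crystal structures, that is about 8 Å for the 295/237 pair, which shortens on closure, and about 4 Å for the 322/309 pair, which lengthens.

Before mutating, measure acceptor quenching with and without saturating maltose, ideally for both pairs, correcting with a construct that lacks the acceptor site. Maltose should increase quenching for 295/237 and decrease it for 322/309, though distance changes calculated with the Förster equation tend to be somewhat smaller than the crystal values. If the protein switches in this way, keep the wild-type pocket.

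If it reads closed and does not respond, introduce the pocket-weakening mutation W340A, which works without your having to identify any ligand. The purified mutant switches reproducibly, with distances in both states typically within about 2 Å of the crystal values. It also switches when membrane-anchored in unroofed cells, where distances read a few ångströms longer. Use no maltose for the mutant's open state and 10 mM for its closed state. Its apparent affinity is roughly 0.3 mM, so 1 mM leaves over a fifth of the protein unoccupied, whereas 10 mM nearly saturates it.

It isn't established whether the closed reading extends to unlabeled MBP, other culture conditions, other purification routes, other hosts or other binding proteins, so don't assume that those start open. If you need the wild-type pocket and it fails the check, try unfolding, exchanging buffer and refolding, or bacterial expression, and then retest, as neither is an established remedy here.

Assign the open structure to your sugar-free sample only after maltose moves its FRET in the predicted direction by roughly the predicted amount.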